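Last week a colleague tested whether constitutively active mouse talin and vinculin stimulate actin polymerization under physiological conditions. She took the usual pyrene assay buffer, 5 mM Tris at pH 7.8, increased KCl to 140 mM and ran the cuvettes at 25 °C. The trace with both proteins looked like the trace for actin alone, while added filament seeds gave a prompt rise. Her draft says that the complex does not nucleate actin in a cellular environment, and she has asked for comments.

An actin assembly curve depends jointly on salt, temperature and pH. Added KCl screens the electrostatic contacts involved in binding, while warmth and lower pH encourage assembly, possibly giving the complex more nuclei to stabilize. This attempt adopted only the cellular feature that hinders the reaction. In cool buffer at pH 7.8, expect nucleation by this pair to be gone at roughly half the salt she used, although it can be strong in warm, neutral buffer at 100 mM. Her conclusion is therefore premature.

The essential repeat is at 37 °C and pH 7.0, in 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Tris falls about 0.03 pH units per degree of warming, so she should titrate the buffer warm, preferably switching to MOPS. Solutions need prewarming, and the temperature should be read inside the cuvette.

After piloting 1.5–2.5 µM actin, or less if the lag is too brief, she should compare actin alone, talin, vinculin and the complex, titrating one partner at low micromolar levels. Fold stimulation is each maximum slope divided by the actin-only maximum slope in that condition.

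The other serious gap is the control, since her seeds vouch only for the actin. She needs to run the complex at 25 mM KCl, pH 7.8 and 20 °C. Two negatives would suggest a poor preparation or incomplete activation. Both vinculin head-tail contacts must be disrupted, and talin's autoinhibition must be released, as exposed vinculin-binding sites do not suffice.

A positive warm result should be followed by a KCl series toward 150 mM, because activity beyond 100 mM remains unestablished. TIRF filament counts would confirm nucleation. Capping can outlast nucleation as salt rises, so it needs its own elongation assay with about 100 pM spectrin-actin seeds. Finally, any statement about cells should await a repeat with profilin, which sharply suppresses this nucleation, and should acknowledge that these are activated mutants.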